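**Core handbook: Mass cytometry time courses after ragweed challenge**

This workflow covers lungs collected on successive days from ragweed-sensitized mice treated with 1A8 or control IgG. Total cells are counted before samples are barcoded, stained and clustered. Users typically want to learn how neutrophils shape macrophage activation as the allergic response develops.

Analysts usually see the neutrophil cluster shrink and assign every downstream change to it. However, allergic lung eosinophils may share Ly6G and vanish too.

1. Recluster without Ly6G, which injected antibody obscures.
2. Convert eosinophil frequencies (Siglec-F-positive, CD11b-positive, CD11c-low) into absolute numbers at each time, because proportions can hide losses.
3. Where numbers fall, request anti-CCR3 and matched isotype groups to isolate that effect. Require neutrophil sparing and at least equal eosinophil depletion.
4. Leave macrophage changes common to both antibodies unassigned, since losing eosinophils could produce them.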